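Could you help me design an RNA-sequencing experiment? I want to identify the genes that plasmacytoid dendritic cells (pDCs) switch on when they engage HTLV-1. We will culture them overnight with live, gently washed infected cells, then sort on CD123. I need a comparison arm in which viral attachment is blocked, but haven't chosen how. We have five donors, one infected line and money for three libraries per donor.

The choice turns on how your virus is presented, which is as a deposit on another cell's surface. Blockers that work on particles in suspension may never reach those buried in a matrix. If the blocker can also grip at many points, it may join the surfaces you hoped to separate.

Here the deposit is HTLV-1's viral biofilm, and the tempting blocker is heparin, because the virus binds heparan sulfate. Its chains probably tie the biofilm to the pDC while the virions stay sheltered. Your "blocked" libraries could be the most stimulated of all, and you might conclude that attachment suppresses interferon genes. VEGF165 is no safer a choice, since it reduces binding of free virions but not of cell-associated virus.

On the limited evidence available, heparin at 50 U/mL raises both pDC contacts and interferon with intact infected cells, while transmission shows no detectable change. Choose the envelope's receptor-binding domain, which does reduce binding, interferon and transmission in co-culture.

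Before sequencing, pilot it with about 20,000 cells of each type. Measure contacts at 4–5 hours and interferon at 20–24 hours, without inferring one from the other, and check that the response to a soluble TLR7 agonist is preserved. Then spend your three libraries on pDCs alone, untreated co-culture, and co-culture with the domain.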